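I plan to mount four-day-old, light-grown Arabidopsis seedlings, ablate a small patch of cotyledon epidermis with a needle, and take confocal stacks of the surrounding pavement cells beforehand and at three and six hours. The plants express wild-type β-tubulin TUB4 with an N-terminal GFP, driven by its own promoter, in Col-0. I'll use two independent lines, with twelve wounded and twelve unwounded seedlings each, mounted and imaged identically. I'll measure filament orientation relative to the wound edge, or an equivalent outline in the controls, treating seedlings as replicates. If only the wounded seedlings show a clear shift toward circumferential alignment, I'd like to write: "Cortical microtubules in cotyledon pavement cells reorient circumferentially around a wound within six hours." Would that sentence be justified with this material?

My sentence is about microtubules, but what I will see is a tagged tubulin that becomes part of the polymer, so I need to consider whether it could alter the behaviour it reports. An N-terminal tag is a particular concern on α-tubulin, which supplies the contacts that stimulate GTP hydrolysis in the neighbouring dimer. Mine is on β-tubulin, with a wild-type sequence, so that mechanism doesn't carry over directly. The native promoter limits the risk of overexpression, and two independent lines guard against an insertion effect. The tag might still change the kinetics somewhat, but any built-in skew would appear before wounding and in the controls, and it would not be centred on a spot that I choose.

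The mount does more than hold the seedling. A coverslip can compress the cotyledon, and hours in medium can alter turgor and oxygen supply. The excitation laser is also a blue-light stimulus, which can itself reorient microtubules. However, my unwounded seedlings receive the same mounting and the same three exposures, so these effects alone cannot produce a shift confined to wounded plants.

The needle both changes tissue stress and releases wound signals. That would matter if I claimed a mechanical cause, but my sentence says only that reorientation happens around a wound. Either route is compatible with it.

Could the wound create apparent alignment? Dead cells can autofluoresce and the surface can sag. But I am measuring filaments in the surrounding cells, where stacks let me distinguish the cortex from the bright wound rim. A tilt of 20 degrees foreshortens one axis by about 6%, which changes projected angles by less than two degrees and cannot create a clear shift. Alignment due to existing cell shape is covered by the initial images and the equivalent control outlines.

Neighbouring cells are not independent, but I am treating seedlings as replicates, with twelve per condition in each line. Imaging at three and six hours won't tell me when the response begins, and “within six hours” doesn't require that.

None of these effects undermines the claim. I'll go ahead as planned, and if both lines show the clear shift only after wounding, the sentence is justified as written.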